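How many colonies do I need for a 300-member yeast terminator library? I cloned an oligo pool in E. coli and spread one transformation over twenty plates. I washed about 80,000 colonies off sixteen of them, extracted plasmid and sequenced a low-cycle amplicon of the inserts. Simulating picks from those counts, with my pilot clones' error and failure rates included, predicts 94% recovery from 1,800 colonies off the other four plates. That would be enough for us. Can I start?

Yes, pick your 1,800. Amplicon counts can overpromise when they come from the pool before cloning, since ligation, transformation and plating may then deplete many designs. Your amplicon was made from plated colonies of the very transformation you will pick, and you sampled far more colonies than you need. Whatever cloning did to the abundances is already in your numbers.

You have also allowed for imperfect sequences and failed picks, so the simulation needs no further discount. Expect about 280 terminators, give or take ordinary sampling variation, and verify the clones as usual.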